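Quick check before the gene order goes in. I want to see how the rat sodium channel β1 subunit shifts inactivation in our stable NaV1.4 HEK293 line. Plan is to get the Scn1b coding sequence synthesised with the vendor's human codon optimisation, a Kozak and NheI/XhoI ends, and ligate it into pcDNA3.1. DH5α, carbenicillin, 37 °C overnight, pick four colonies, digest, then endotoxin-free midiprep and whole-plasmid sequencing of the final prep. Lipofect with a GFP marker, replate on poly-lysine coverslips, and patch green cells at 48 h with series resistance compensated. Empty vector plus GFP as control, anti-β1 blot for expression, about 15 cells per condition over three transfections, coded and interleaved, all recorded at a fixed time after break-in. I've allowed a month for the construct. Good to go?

Sodium channel constructs have a reputation for rearranging in bacteria, so I first considered whether DH5α at 37 °C threatens your month. That trouble mainly concerns the long, pore-forming α subunits, and yours is already in the cell line. The β1 coding sequence is only about 650 bases and encodes a single-pass protein, so routine cloning should suffice. Sequencing the final midiprep would also catch a damaged insert in the very DNA you transfect. Codon optimisation preserves the protein, including its signal peptide, and there is no tag to disturb it.

At the rig, the question is what else could move an inactivation curve. Sodium channel gating drifts negative after break-in, which could easily pass for a subunit effect, but recording at a fixed time makes that comparable between groups. If β1 increases current density, the larger voltage error could also mimic altered gating. Your compensation reduces this, and steady-state inactivation is relatively forgiving because little current flows by the end of the prepulse. Any effects of lipid or GFP are shared by the empty vector control, so an inactive β1 should give overlapping curves.

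A real effect could also be hidden. HEK293 cells may express some endogenous β1, and the occasional green cell may lack your plasmid. Both would tend to shrink a difference. However, co-transfected plasmids usually enter together, and the blot will compare expression with the control background, although it cannot prove surface delivery in each cell. A small shift would therefore describe the effect of adding β1 to this line, which is what you are asking. Native sodium currents should be minor beside stable NaV1.4 expression.

I am fairly confident that the remaining risks are small and already covered by your design, and a month is a reasonable allowance for synthesis, cloning and sequencing. Place the order and go ahead as planned.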